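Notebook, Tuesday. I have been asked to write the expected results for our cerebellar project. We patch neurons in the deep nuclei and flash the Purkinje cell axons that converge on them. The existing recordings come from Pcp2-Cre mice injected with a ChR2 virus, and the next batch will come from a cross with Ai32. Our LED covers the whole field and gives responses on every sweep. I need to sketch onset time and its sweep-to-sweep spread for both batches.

The usual move would be to assume that weaker expression makes responses both later and sloppier, and to raise both reporter bars. The flaw is that being late does not require being variable. If each sweep gains the same delay c, the mean gains c, but SD(L + c) = SD(L). A strong flash should still fire weakly expressing axons reliably, and summing many Purkinje inputs should smooth what variation remains.

So my sketch gets two panels. In the latency panel, I will put the reporter points higher. In the jitter panel, I will put both clouds at the same low level, overlapping, using our viral data to set that level.

To test this, I need to do the following.

1. I will match stimulation across batches, checking the old settings first. A reasonable starting point is a 1 ms wide-field blue flash at about 5 mW/mm² every 30 seconds, at 32–34°C, with ionotropic glutamate and GABA-B receptors blocked.
2. I will measure flash onset to current onset on single sweeps, since an averaged trace hides the spread. Each cell gets a mean and a standard deviation.
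3. I will plot latency against sweep number, because drift would inflate jitter. Shrinking amplitude alone need not mean that timing has changed.
4. I will estimate the offset from pilot cells, then compare means and standard deviations separately with Mann–Whitney tests and confidence intervals.
5. I will report latency by route, even if other properties can be pooled.

A later onset alone will not make me suspect a relay. For that question, I need a known direct connection recorded with the same route. If I see failures or extra jitter, I will vary light power and consider indirect recruitment.

The evidence for unchanged jitter comes from one striatal pathway, and lower expression is only the presumed cause. My pilot has to show whether the prediction carries over.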